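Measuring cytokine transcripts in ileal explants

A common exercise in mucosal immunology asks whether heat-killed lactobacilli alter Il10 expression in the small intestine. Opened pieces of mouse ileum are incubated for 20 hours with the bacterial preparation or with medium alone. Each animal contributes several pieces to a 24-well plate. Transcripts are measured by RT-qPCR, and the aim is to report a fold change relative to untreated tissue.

By harvest, each explant exists in two parts. Villi have dropped into the medium with their epithelial and immune cells, leaving the wall behind. These villi can hold all the detectable induction, yet the wall alone gives ample RNA and normal reference values. Both parts must therefore be assayed.

When plating, pair treated and control pieces from the same mouse according to whether they bear a Peyer's patch. Limited evidence suggests that villi from patch-bearing pieces respond more strongly, so analyze the two types separately.

At harvest, chill the plate and rinse each piece gently in cold PBS. Collect the medium with a wide-bore tip, add the tissue rinse and a well rinse, and centrifuge at about 500 × g for five minutes at 4 °C. This setting is a starting point, so confirm villus recovery by microscopy in a pilot. Lyse the pellet immediately and homogenize the wall in another tube.

Calculate 2^−ΔΔCq for each fraction and segment type, with mice as replicates. Combining the fractions would dilute a response confined to the villi.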